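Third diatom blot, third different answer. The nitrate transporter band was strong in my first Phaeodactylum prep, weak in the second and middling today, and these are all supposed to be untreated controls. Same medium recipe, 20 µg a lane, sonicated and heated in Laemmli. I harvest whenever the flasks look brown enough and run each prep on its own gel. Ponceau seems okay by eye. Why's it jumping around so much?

Most likely your cultures differ at harvest. Nitrate transporter levels shift with nitrate depletion and time of day, and "brown enough" controls neither. Run all three preps on one gel, normalising to imaged Ponceau.

- If the differences persist, standardise the cultures. Inoculate equally and harvest at a fixed count, around 2 million cells/mL, at the same hour after lights-on. Save some medium to measure nitrate.
- If they vanish, it was transfer or exposure. Compare within blots and include a pooled reference on each.
- If signal sits near the wells, heating has aggregated the transporter. Warm fresh preps in Laemmli at 37 °C for 30 minutes with protease inhibitors.

If it still wanders, move cells into fresh medium 24 hours before harvesting.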